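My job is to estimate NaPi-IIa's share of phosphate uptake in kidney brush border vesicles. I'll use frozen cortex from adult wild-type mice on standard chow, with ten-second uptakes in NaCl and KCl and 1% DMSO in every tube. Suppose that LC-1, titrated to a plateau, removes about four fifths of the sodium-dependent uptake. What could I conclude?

The obvious worry is that solvent makes the vesicles leak, but the controls get the same DMSO, so that wouldn't explain the difference.

I'm more interested in the fact that I'd be naming a transporter from a single inhibitor. That goes wrong when the compound also stops a relative, and the relative carries a real part of the signal. LC-1 meets the first condition, since it blocks NaPi-IIb and NaPi-IIc too. Human kidney vesicles meet the second, so there it overstates NaPi-IIa by roughly 20–40 percentage points, and a selective inhibitor such as BAY-767 has to run beside it.

My vesicles, though, will come from ordinary mice, in which NaPi-IIb/c carries almost none of the uptake. Blocking it adds almost nothing to the loss. I'll run LC-1 as planned, subtract the KCl values, and divide the drop by the vehicle value. A loss of four fifths would mean that NaPi-IIa carries about 80% in these vesicles.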